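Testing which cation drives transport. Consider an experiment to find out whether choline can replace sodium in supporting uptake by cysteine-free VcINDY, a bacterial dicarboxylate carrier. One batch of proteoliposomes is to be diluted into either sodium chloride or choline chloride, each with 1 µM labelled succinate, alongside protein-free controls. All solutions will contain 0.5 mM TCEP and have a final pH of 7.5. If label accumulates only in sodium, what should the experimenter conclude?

An absence of uptake can mislead when the reducing agent TCEP is plentiful, because at 5 mM it halts succinate transport in cysteine-free VcINDY liposomes. The present design uses one tenth of that concentration, at which this protein keeps its full activity. The dose and pH are also identical in both solutions, so neither could account for a difference between them. The ordinary interpretation therefore applies. Subtract the protein-free counts, compare the initial slopes, and conclude from uptake in sodium alone that choline cannot substitute for it.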